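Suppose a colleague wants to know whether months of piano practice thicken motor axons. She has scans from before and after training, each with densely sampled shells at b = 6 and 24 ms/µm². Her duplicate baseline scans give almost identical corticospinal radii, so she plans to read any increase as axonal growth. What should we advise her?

Remember that glial processes could also raise her radius, quite reproducibly. She should calculate it twice per visit, from the spherical mean, SM, and spherical variance, SV, the normalized zeroth- and second-order harmonic norms.

Take y = √b·SM or b^(3/2)·SV/(2bD∥ − 3). Across shells, r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), with κ = 7γ²G²δ/(48D₀).

One axonal compartment gives one answer. A gap that noise and plausible diffusivities cannot explain undermines her growth claim. Could she just trust SV? No. It removes cell bodies, but their processes still inflate it, usually less than SM.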